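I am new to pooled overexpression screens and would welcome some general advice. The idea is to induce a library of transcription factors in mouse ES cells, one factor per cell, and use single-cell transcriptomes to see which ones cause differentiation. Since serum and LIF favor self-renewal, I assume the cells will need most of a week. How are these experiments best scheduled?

Take your main sample about one day after induction. LIF does not stop strong factors from reshaping the transcriptome within 12–24 hours. From then on, responding cells lose ground because they cycle more slowly and die more often than their undifferentiated neighbors. Even a three-day wait preferentially strips out what you hope to find.

If you can afford another sample, collect it near 72 hours for slower factors. List cell counts beside every score, and keep first-day hits that later drop out, confirming them one at a time.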